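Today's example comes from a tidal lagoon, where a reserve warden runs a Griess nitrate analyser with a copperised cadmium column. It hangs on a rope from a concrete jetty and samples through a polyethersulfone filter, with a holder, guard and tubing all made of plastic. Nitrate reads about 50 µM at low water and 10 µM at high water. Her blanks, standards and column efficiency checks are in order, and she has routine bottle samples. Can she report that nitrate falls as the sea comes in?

The usual approach is to check the calibration and then believe the curve. Its flaw is that onboard standards bypass the intake, so they tell you nothing about what happens there. That matters when the water enters through copper mesh or past a brass fitting. Thiols and chloride in estuarine water seem to hold the leached metal as Cu(I), which is thought to destroy the diazonium intermediate before it becomes dye. You can lose anything from a fifth to most of your signal, generally more in saltier water, and still see a convincing tide.

So follow her sample inward. The guard is plastic, the filter is a polymer, and the holder and tubing are plastic as well. Nothing on that route releases copper. Some of you will point to the column, but its coating should remain metallic because the cadmium corrodes first. Ordinary background copper, below roughly 0.15 µM, is also unlikely to matter. The cause is missing here, and she can process her data in the normal way.

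First, she subtracts the blank absorbance from both the sample and the standard. Second, she divides the corrected sample absorbance by the corrected standard absorbance and multiplies by the standard's concentration. Third, she remembers that this gives nitrate plus nitrite, so she either labels it that way or subtracts separately measured nitrite. Fourth, she flags readings affected by bubbles, poor flow or servicing. Fifth, she makes her customary comparison with the bottles collected at matching times. Finally, she plots the accepted values against tidal height.

With those routine checks satisfied, her answer is yes. Nitrate falls about fivefold between low and high water, as you might expect when nitrate-poor seawater enters a lagoon. She needs no extra interference experiment and no correction, and she should carry on changing the filter on schedule.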